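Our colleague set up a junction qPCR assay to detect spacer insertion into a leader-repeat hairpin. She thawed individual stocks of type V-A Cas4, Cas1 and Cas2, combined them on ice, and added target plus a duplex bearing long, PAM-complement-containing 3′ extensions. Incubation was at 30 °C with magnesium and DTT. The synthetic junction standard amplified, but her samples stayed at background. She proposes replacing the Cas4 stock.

Keep the stock for now. Although Cas1 activates Cas4 in some type I systems, it can silence the separately purified type V-A nuclease, leaving no junctions to amplify. She should treat the duplex with only Cas4, around 5 µM, for 30 minutes at 18 °C, checking that trimmed DNA remains. Cas1 at 1 µM, Cas2 at 5–10 µM and target then go in for 30 minutes at 30 °C. A co-expressed, co-purified trio can also work. Since this behaviour is documented narrowly, she should repeat her original mixture in parallel.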